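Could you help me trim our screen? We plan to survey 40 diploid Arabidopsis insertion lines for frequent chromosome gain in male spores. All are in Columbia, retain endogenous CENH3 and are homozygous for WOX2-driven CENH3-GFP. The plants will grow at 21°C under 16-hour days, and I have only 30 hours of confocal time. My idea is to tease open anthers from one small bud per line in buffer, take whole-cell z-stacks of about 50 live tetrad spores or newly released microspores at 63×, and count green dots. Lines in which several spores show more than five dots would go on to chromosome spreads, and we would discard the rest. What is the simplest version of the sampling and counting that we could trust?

The count is sound in principle, because a normal spore has five chromosomes and sister centromeres usually appear as one dot. Endogenous CENH3 makes it unlikely that the tag itself causes much missegregation, homozygosity means that normal spores all inherit the reporter, and 21°C should not provoke temperature-induced errors.

False positives could come from autofluorescent specks, overlapping spores or dividing nuclei. Counting within single nuclei limits these, and spreads provide a second test. False negatives matter more, because discarded lines get no second look. Whole-cell stacks prevent missed planes, and occasional merged dots should only reduce sensitivity modestly.

The larger risk is developmental stage. Inheriting the reporter does not guarantee labelled centromeres. WOX2 is not a constitutive promoter, and GFP-tagged CENH3 can load poorly during meiosis, so tetrads and newly released spores may not yet have countable dots. Since spores within a bud are roughly synchronous, one young bud could make an affected line appear to have no spores above five. Somewhat older microspores have had longer to express and load the protein, yet still carry any chromosome gained in meiosis.

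About 50 spores is adequate for frequent gain. If 10% show extra dots, the chance of seeing fewer than two is 0.9^50 + 50 × 0.1 × 0.9^49, or about 3%. Reserving four hours for setup leaves 26 × 60 ÷ 40 = 39 minutes per line, which is workable with several spores per stack.

The simplest trustworthy plan is therefore to sample free, uninucleate microspores from a slightly older bud, before the first pollen mitosis, count 50 per line and advance lines with at least two spores above five dots. Two precautions are needed. First, use the setup hours on a bud series from the reporter parent to find the stage that reliably shows five dots. Second, treat dim or blank samples as unscored and resample them before discarding the line.

This should catch most lines with frequent gain. Confidence in the counting is high once the stage is verified, whereas failure at the tetrad stage remains a suspicion.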